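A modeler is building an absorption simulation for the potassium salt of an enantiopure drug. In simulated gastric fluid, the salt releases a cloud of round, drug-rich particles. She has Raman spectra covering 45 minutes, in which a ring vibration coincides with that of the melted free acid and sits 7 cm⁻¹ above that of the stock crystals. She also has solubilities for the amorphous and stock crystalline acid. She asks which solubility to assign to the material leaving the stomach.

The solubility follows from the phase present at emptying, so work forward from how that phase forms.

Dissolving salt supplies free acid faster than it can crystallize. Above the amorphous solubility, droplets separate, and surface tension rounds them. They are metastable, and crystals growing within them can inherit their shape. Roundness therefore records only how the particles began.

A Raman frequency reflects the local surroundings of a vibrating group. Those surroundings can be similar in a melt and in a lattice unlike the stock crystal. Her band thus fits both amorphous drug and an unmeasured polymorph. The latter would be less soluble, so choosing the amorphous value could overpredict absorption.

What separates these possibilities is long-range order, which leads to this procedure.

1. Because crystallization is local and takes time, examine the dissolving surface, cloud and sediment separately, wet and without delay, across the emptying period. Follow pH, since neutralization can redissolve particles.

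2. Because other vibrations may reveal different packing, compare full spectra, including 2850–3100 cm⁻¹, against salt, melt and an average of about five crystal orientations.

3. Because enantiopure lattices are noncentrosymmetric, test for second harmonic generation, which bulk amorphous material lacks. This is the deciding measurement. Verify a narrow line at half the laser wavelength, rotate the polarization to uncover dark crystals, and overlay Raman maps to identify residual salt. Polarized microscopy or diffraction can substitute.

4. Because nucleation varies, repeat the run and check suspect solids by powder diffraction, allowing for changes on drying.

She should use the amorphous solubility only while the whole spectrum matches the melt and no order is detected. If another crystal appears, it needs its own solubility measurement. How often this happens is unknown, as the evidence rests on one drug. Until she has checked, she should run both existing values as provisional scenarios.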